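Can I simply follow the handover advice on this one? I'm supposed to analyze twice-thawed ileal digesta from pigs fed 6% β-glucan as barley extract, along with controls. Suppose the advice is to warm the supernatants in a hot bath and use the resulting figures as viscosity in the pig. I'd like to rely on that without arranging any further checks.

I can rely on heat to expose a diet difference. These supernatants start out close to controls and finish several to nearly a hundred times as viscous as heated controls. I can't call that gut viscosity unchecked, because heat might create thickness absent from fresh digesta. That claim requires split samples showing that the stored reading matches a fresh, unheated one. I'll read both diets before and after 10 minutes at 80°C, cooling first, compare heated with heated, and present both readings as measurements of stored digesta.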